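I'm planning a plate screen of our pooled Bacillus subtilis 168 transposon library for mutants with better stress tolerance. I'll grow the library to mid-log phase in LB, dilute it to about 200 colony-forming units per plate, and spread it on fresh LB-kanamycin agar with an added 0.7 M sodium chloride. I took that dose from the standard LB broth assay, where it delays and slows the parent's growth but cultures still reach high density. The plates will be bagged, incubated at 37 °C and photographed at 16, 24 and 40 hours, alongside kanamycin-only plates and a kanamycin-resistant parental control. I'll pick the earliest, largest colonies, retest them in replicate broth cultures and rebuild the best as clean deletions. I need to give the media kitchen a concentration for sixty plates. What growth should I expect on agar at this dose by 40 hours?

Your broth result puts this dose well within the range that 168 can grow in. The added salt brings the total to roughly 0.8 to 0.9 M, depending on your LB recipe, and yeast extract supplies glycine betaine and related compounds that the cells take up for osmotic protection. Those will be just as available in agar.

A broth dose can mislead on plates, because a dense culture may grow from a minority of survivors, whereas each colony must come from a single cell or chain. Moving mid-log cells straight onto salt could therefore cost you some plating efficiency. I would not expect wholesale killing from this moderate upshift, though, and your kanamycin-only plates will reveal any loss. Drying could raise the salt concentration during incubation, but fresh, bagged plates largely remove that risk. Kanamycin should add little burden to resistant cells, and your resistant parent provides the right comparison.

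I therefore expect the parent and most of the library to form visible colonies by 40 hours. They will probably be tiny or barely visible at 16 hours, countable by about 24, and clearly developed at 40, though smaller and more compact than those without added salt. I am fairly confident of that endpoint and less sure of the early timing.

That broad growth would be a problem if you were selecting survivors, but you are ranking colonies by appearance time and size. For that you want a parent that is slowed but still measurable, and a much higher dose could bury modest improvements under variable lag and poor recovery. The 16 and 24 hour photographs should be the most discriminating, since neighbors compete more as colonies enlarge. Some large colonies will owe their lead to extra space, a founding chain or an unlinked mutation, but your replicate retests and clean deletions are suited to removing those.

Go ahead and order the sixty plates with 0.7 M added sodium chloride. For the kitchen, that is 40.9 g per liter on top of the salt already in LB, or about 61 g for 1.5 liters at 25 mL per plate.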